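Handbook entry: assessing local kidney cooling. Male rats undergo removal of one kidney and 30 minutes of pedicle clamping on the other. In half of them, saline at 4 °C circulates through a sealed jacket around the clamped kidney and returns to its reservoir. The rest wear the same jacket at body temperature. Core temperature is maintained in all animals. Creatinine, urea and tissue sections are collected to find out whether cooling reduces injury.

The usual approach attributes the group difference to cooling, which can mislead when saline is flushed through the kidney's vessels. Such flushing, at either 4 or 15 °C, can cause worse and longer injury than mild warm clamping, whereas preservation solution harms less, especially at 4 °C. Reports on this are limited and mixed, so anyone adding a flush should check both fluids against clamping alone. Here the saline stays in the jacket and both groups' kidneys keep their blood, so proceed normally.

1. Randomize the rats and match clamp times, so that temperature is the only planned difference.
2. Record kidney temperature, to confirm that the jacket cools the tissue.
3. Include shams, to show that handling leaves function normal.
4. Measure creatinine and urea at baseline and on days 1, 3 and 5, to capture the peak and recovery.
5. Score necrosis blind, to prevent expectations from shaping the grades.
6. Compare the groups with a two-sided test and report the difference as the effect of cooling. Any benefit may be modest, because the warm injury is mild.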